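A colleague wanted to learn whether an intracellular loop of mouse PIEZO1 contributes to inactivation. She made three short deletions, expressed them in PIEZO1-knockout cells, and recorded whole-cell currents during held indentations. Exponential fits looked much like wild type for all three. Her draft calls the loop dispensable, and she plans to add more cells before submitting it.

The recordings cannot support "dispensable." Her probe fixes displacement, but the cell relaxes, and force can fall by more than half within tens of milliseconds. Channels probably deactivate as it falls, so a mutant that barely inactivates can still give an ordinary time constant. Extra cells would only measure that mixture more precisely.

She should put all three deletions and wild type through cell-attached pressure clamp, at −60 mV in a high-potassium bath. After recording 500 ms suction steps in 5 mmHg increments to −80 mmHg, she should average peak divided by end current over three near-saturating pressures. Expect roughly 5 for wild type and nearer 2 for impaired channels.

Because patches adapt too, she also needs availability. This is the −60 mmHg peak immediately after 500 ms at −20 mmHg, divided by the fully recovered peak. Higher ratios suggest less inactivation.

The loop's role stays open until both measures are in. Laboratories differ on how much poking conceals, so she should check by presenting both stimuli side by side.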